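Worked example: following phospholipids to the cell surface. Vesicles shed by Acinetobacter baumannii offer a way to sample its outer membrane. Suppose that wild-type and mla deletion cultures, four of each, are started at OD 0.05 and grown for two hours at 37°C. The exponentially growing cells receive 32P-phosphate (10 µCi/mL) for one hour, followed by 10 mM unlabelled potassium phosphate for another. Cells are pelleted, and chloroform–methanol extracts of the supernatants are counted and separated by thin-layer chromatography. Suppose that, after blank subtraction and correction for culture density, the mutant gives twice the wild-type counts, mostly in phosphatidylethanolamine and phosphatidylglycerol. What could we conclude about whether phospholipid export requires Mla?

Your inference depends on labelled lipid in the supernatant having passed through the outer membrane. Phospholipids are made at the inner membrane, so if export depended on Mla, the mutant should shed very little newly labelled lipid in its vesicles.

The main alternative is that lysis fragments or unpelleted cells contribute inner membrane, which chloroform–methanol would extract just as well. Both membranes contain phosphatidylethanolamine and phosphatidylglycerol, so chromatography cannot distinguish them. Vesicles hold only a small share of a culture's lipid, and lysis of roughly a few percent of cells could affect your ratio. To overturn the conclusion, however, contamination would have to supply nearly all the mutant's signal. Even if the entire excess were debris, the remainder would match wild type. Loss of Mla generally increases vesiculation and leaves cells growing well without detergent or similar stress, so a signal consisting almost wholly of debris is unlikely in these young cultures. Filtering the supernatant and blotting for an inner membrane marker would help put a limit on it.

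The handling gives little reason to expect selective damage. Phosphate at 10 mM is a small osmotic change and a weak competitor for the divalent cations that stabilise the outer membrane, unlike EDTA. The tracer adds negligible phosphate and should cause little radiation injury in two hours. Any free label carried into the extract separates from the phospholipids on the plate.

You can reasonably conclude that Mla is not required for bulk phospholipid export under these conditions, since newly made lipid still reaches shed material without it. The doubling does not mean that export is twice as fast, because the counts also depend on shedding and lipid retrieval. It fits Mla's role in removing phospholipid from the outer leaflet, although it cannot exclude a minor or redundant contribution to export.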